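A hold that is adequate during assembly may fail once liquid is added, leaving an instrument to measure something other than what was assembled.

In skin permeation tests, hydrogel microneedles held by a loose weight can rise out of the skin under a liquid drug reservoir. Cut off from the skin's water, they neither swell nor deliver, and the drug appears unable to cross.

Similarly, cultured gut glands can wash off their dish in magnesium-free buffer, probably because their anchoring proteins need that ion. The reduced hormone reading suggests sluggish secretion, when the secreting cells have actually gone.

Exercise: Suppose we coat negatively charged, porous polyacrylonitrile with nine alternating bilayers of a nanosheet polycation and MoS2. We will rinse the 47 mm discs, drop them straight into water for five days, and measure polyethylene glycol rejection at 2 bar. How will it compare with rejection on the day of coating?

Solution: The film, like the needles and glands, must stay in position through an unwatched exposure to liquid. If it lifts, rejection will fall, falsely suggesting that MoS2 degrades quickly. On polyacrylonitrile, this is a suspicion to test.

On polysulfone/sulfonated polysulfone, never-dried MoS2 multilayers can peel, and the remedy is partial drying, which probably improves contact. Borrow that starting point: 10 minutes at 60 °C before immersion, without dehydrating the support. Soak dried and undried discs, looking for loose film and falling rejection. Measure permeability too, including bare supports treated both ways, and choose the mildest drying that keeps the coating on.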